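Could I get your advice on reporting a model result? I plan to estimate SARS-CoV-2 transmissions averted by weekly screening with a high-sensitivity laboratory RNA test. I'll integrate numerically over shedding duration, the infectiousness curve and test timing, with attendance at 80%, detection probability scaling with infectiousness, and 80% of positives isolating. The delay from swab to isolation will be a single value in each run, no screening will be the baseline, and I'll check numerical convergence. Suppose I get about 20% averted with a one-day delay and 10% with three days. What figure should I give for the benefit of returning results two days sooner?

The direct reading is 20% minus 10%, so ten percentage points of baseline transmission. Could tying detection to infectiousness have manufactured that gap? Real RNA tests stay positive after infectiousness fades, so your model misses some late positives. But those people have almost no transmission left to prevent, whether they isolate one day or three days later. Adding them would raise the number of isolations while barely moving either estimate. The gap comes from people swabbed early or near their peak, for whom two more days in circulation is a large part of the infectious period. Attendance and adherence are the same in both runs, too.

So the subtraction holds. I'd write: "Under the modelled weekly screening, cutting the swab-to-isolation delay from three days to one increased transmissions averted from about 10% to about 20%, a gain of about 10 percentage points." That is roughly double the benefit, or ten more transmissions prevented for every hundred that would occur without screening.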